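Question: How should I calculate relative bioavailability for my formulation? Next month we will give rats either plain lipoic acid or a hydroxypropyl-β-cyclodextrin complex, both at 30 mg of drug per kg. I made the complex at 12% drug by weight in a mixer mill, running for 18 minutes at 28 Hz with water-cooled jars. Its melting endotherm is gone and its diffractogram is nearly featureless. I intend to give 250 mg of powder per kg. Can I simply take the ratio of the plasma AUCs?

Best answer: Only if both groups receive equal amounts of intact drug, which you have yet to establish. Even short, cooled milling can cost a third or more of lipoic acid, probably through local heating and shear where the balls strike. Depleted powder can give exactly the scans you describe, and the underdose would be read as poorer absorption.

Before dosing any animals, do the following.

1. Sonicate several portions of fresh powder in 1:1 methanol and water, filter, and assay by HPLC at 215 nm. Run an unmilled blend alongside to check extraction. This step matters most.
2. Divide intact drug mass by powder mass to get measured loading. Divide that by 0.12 to get recovery, allowing for moisture changes.
3. If recovery is low, extract for longer and assay rinses of the jars and balls, since lipoic acid can stick to them.
4. Divide the target dose by measured loading. If your loading were 0.08, you would need 375 mg/kg, and your planned amount would supply just 20 mg/kg of drug.
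5. Remake the batch if the loss is substantial, because extra powder also gives the rats more cyclodextrin and any degradation products. If milling is essential, assay a time course at lower energy to see whether crystallinity goes before content drops.
6. Compare recoveries after freeze-drying and spray-drying. Dissolve 1 g of total solids in 50 mL of water at 40 °C, cyclodextrin first. For spraying, use a 120 °C inlet and a 54 °C outlet.
7. Run a dissolution test, and confirm that dissolved plus undissolved drug matches the assayed dose.

Relative bioavailability is then (AUC of complex/AUC of plain drug) × (plain drug dose/assayed dose in the complex).

Evidence for the size of the loss is narrow, and degradation is inferred from missing drug, so use only your own batch's figure.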